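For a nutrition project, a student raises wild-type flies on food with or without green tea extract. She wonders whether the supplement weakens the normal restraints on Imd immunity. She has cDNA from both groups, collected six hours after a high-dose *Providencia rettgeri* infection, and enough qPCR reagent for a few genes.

**Which transcript should she compare between diets?** She should choose *Attacin D*. In this infection it can expose lost restraint that Diptericins miss completely.

**Would unchanged *Defensin* settle the matter?** It would not. *Defensin* depends on Imd alone with *Listeria*, but also on Toll with *P. rettgeri*, and shared input can disguise failure of a Relish-only repressor.

**When can she trust a negative?** Support comes from genetic experiments and varies among labs, so she should first confirm that her assay detects elevation in infected mutants lacking the inhibitor Pirk.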